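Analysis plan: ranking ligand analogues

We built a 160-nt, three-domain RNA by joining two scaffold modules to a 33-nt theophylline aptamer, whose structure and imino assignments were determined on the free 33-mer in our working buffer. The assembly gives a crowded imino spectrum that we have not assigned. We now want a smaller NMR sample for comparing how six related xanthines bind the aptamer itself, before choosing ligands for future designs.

We will make the original 33-mer and titrate it directly. A stepwise search for ends is needed when a domain's boundaries come only from prediction or probing, since cuts can then cause mispairing or remove an essential nucleotide. Here, the exact molecule has already been characterised alone, and its own binding is what we want to measure.

We will anneal it, check its imino spectrum against the existing assignments, and add each xanthine in increments under constant conditions. Theophylline will serve as the positive control, and we will compare binding through changes in the assigned signals.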